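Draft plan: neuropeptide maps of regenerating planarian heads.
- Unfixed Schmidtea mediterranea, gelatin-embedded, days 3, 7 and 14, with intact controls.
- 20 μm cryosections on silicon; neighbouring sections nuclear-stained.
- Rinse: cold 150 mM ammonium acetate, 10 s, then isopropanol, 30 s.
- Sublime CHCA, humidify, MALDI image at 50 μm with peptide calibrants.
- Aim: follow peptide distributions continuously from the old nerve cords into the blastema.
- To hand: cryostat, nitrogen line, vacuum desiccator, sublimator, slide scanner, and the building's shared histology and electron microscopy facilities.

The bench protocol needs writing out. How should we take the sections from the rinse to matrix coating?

A nerve cord is only one or two 50 μm pixels wide, and a day-3 blastema is only a few pixels deep. A fissure a few tens of micrometres across could therefore interrupt the very connection being mapped, and a neighbouring stained section would not share the same damage.

The largest force between rinse and coating comes from evaporation. Isopropanol has a surface tension near 0.02 N/m, so menisci in pores of 10 to 100 nm radius exert roughly 0.4 to 4 MPa. Unfixed soft tissue has a stiffness of the order of kilopascals, and brief dehydration is unlikely to close that gap. Silicon holds the underside rigid, so although much of the shrinkage will be vertical, the remaining tension can tear weak boundaries, such as that between old tissue and blastema. Nitrogen or a vacuum desiccator changes the speed of evaporation but leaves the meniscus, and isopropanol's threefold advantage over water is small beside this excess stress.

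Critical point drying removes the meniscus, and an electron microscopy facility will usually have the instrument. Isopropanol mixes with liquid carbon dioxide, and exchange across 20 μm takes seconds, so the rinse already provides a suitable starting point. The critical temperature of 31 °C is mild for dehydrated tissue. Charged peptides are practically insoluble in carbon dioxide, while lipid extraction is harmless to this aim. Some peptide loss during the extra time in alcohol remains a risk.

The protocol should therefore carry the sections from the rinse, still submerged in dry isopropanol, into the critical point dryer, with no aldehyde or osmium step. Exchange promptly into liquid carbon dioxide at about 10 °C, warm to 35 to 40 °C above 74 bar, and vent slowly. Transfer in the desiccator, scan, sublime CHCA and humidify as planned. On the first run, compare one spare day-3 section with a nitrogen-dried neighbour through to MALDI imaging. Keep critical point drying unless it loses the peptide signals or the neighbour proves equally intact, in which case use nitrogen.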